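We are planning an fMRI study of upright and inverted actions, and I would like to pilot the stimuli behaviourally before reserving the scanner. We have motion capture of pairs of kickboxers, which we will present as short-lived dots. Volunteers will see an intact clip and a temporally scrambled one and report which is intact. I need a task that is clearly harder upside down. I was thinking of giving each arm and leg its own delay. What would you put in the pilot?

With point-light fighters shown as short-lived dots, the cost of inversion depends on which joints are put out of time with each other. Delaying intact limbs, as you propose, seems the more configural change, yet it yields about equal thresholds in the two orientations. Desynchronizing the joints within a limb yields thresholds that roughly double upside down. Build the pilot that way.

1. Remove the head and select three limbs at random from each kickboxer. With three joints per limb, the pair has 18 joints.

2. For the scrambled clip, draw three random time offsets and assign them in random order to the three joints of each limb. This is the step that matters most, because a shoulder, elbow and wrist sharing one delay keep the arm's internal motion.

3. Show each clip for 1.5 seconds, using nine dots that each switch joints after 120 milliseconds.

4. Present the intact clip under the same conditions, without offsets. On inverted trials, turn both clips over.

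5. Vary the spread of the offsets to find where each volunteer is 75 percent correct, separately for each orientation.

6. Divide each volunteer's inverted threshold by their upright threshold. Individuals will differ, but expect a group mean near two.

Why should breaking the limbs matter so much? The explanation is unsettled. It may be that only the intact clip looks human once limbs are broken, and that inversion weakens this difference, while both clips look human after whole-limb delays. It could instead be that people detect whole-limb delays through a cue that survives inversion, such as lost synchrony. The recommendation is the same under either account, so replace your per-limb delays with different delays inside each limb and run the pilot.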